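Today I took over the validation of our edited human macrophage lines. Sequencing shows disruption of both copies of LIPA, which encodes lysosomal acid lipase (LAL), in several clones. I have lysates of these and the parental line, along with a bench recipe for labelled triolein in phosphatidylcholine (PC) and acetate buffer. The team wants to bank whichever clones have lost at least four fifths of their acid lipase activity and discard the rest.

LAL only reaches full activity when its substrate comes with negatively charged phospholipid, and our recipe has none. Any other acid lipases in these cells could then account for enough of the signal that I would throw away good clones. In mouse liver, knockouts can look about as active as controls under such conditions. The evidence for that is narrow and may not extend to macrophages, so I need a pilot before applying a cutoff.

The essential change is to make the 300 µM triolein with 45 µM PC/phosphatidylinositol at 3:1 molar, plus 17 µM bis(monoacylglycero)phosphate. I will run the old emulsion beside it as a view of the other lipases, holding protein and detergent constant at pH 4.5.

Every lysate gets vehicle, 20 µM Lalistat 2 or 20 µM orlistat in separate tubes. Subtracting the Lalistat rate from the vehicle rate estimates LAL, and orlistat checks that the remainder behaves like lipase. I will bank clones whose Lalistat-sensitive activity is essentially gone on the charged emulsion.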